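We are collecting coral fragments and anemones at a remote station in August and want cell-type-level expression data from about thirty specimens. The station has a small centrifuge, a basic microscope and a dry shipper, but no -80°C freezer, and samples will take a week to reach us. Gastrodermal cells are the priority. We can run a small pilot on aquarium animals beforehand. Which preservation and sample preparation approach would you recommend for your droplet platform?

I'd recommend snap-freezing in the field, then isolating nuclei at home for a 3' gene expression assay. This needs little equipment and avoids thirty live dissociations, which can rupture symbiont-laden gastrodermal cells. Standard probe-based assays won't cover your species, and corals and anemones both need validating in your pilot.

Cut coral fragments of about 1 cm and anemone pieces of 30 to 50 mg, favouring mesenteries and tentacles for gastrodermis. Blot off seawater and mucus, and freeze two or three cryovials per specimen immediately, at a consistent time of day. Use liquid nitrogen if available, or prechilled vials in the shipper. Confirm that its hold time covers the whole trip with repeated opening, and ideally bring a second.

At home, crush the tissue frozen and Dounce gently in cold isotonic sucrose buffer with 0.1% NP-40 substitute and 1 U/µL RNase inhibitor. Let the skeleton settle, filter at 40 µm and spin at 500 g for five minutes. Sort on DAPI, excluding chlorophyll fluorescence, to remove algae and debris, or use an iodixanol cushion. Wash out calcium, which can inhibit reverse transcription, and target 5,000 to 10,000 nuclei per specimen.

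The main alternative is ACME maceration, which fixes and dissociates cells in acetic acid, methanol and glycerol and has been adapted for cnidarians. Choose it if you need to know which cells host algae, since nuclei lose that physical link. It requires more field work and some tuning for marine tissue, but the cells can travel frozen with 10% DMSO.

In the pilot, compare both methods against fresh cells for one coral and one anemone, including the full shipper storage period. Also try a frozen piece without detergent, thawing it in the cold buffer, then mincing and pipetting for about two minutes. In fragile digestive tissue, thawing alone can release nuclei, which detergent then damages. This may not hold for gastrodermis, so check both preparations under the microscope for free, smooth, intact nuclei. Choose on gastrodermal recovery and genes per cell, and check mapping to your references, as incomplete 3' annotation can make good libraries look poor.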